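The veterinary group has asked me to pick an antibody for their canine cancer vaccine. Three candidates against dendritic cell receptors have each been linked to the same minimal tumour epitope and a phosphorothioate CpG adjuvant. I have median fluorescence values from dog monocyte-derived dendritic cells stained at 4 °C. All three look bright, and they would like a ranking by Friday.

Ranking by brightness might just rank cargo binding. Both the short epitope and CpG could attach to cold cells, whether the receptor is present, absent or blocked. The evidence is from one mouse system, so I need to test dog cells directly. Each candidate and a cargo-matched isotype will get 15 minutes of prior competition with 100 µg/ml unlabelled antibody, 15 µM free peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. I'll include mixtures, because one route can hide another. If peptide competes, I'll suggest a longer peptide or genetic fusion, remembering that attached CpG may still bind.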